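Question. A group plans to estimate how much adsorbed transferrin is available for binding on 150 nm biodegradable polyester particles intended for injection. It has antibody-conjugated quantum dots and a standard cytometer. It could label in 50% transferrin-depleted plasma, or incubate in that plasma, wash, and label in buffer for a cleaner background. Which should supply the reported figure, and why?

Model answer. The second route alters a target's surroundings before asking how exposed it is. Neighbouring molecules can block binding sites, so removing them changes the answer. On Western blots, likewise, a modification buried in a protein assembly can become detectable once the subunits are parted.

Here the neighbours would be loosely held plasma proteins, and washing them off could exaggerate what is available in blood.

Report the plasma figure. On polystyrene and silica, labelling in 50% plasma gives only about 5–20% of the buffer signal, despite depletion and retained epitopes, probably through such screening. For polyester this is a suspicion to test.

Raise the particle concentration until many are illuminated together and scatter separates from the blank, then keep it fixed. Titrate in both media, read without washing, and compare plateaus. Use the washed route as a control for epitope loss, and read buffer-labelled, washed particles in plasma as a control for optical interference. If both match untreated particles in buffer, and residual free transferrin is negligible, any drop reflects hindered binding.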